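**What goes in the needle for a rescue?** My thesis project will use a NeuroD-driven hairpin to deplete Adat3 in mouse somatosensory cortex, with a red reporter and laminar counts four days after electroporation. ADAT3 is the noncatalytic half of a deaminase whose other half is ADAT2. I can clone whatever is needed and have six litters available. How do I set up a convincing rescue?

**Best answer:** Start from the word "half". Where two proteins function only as a unit, replacing the missing one can fall short. The likely reason is that the newcomer needs its mate to remain soluble, and the cell's own stock doesn't stretch far enough.

For you, that stock is endogenous ADAT2. The shortage hasn't been demonstrated in neurons, but the practical outcome is known: resistant ADAT3 on its own leaves migration impaired. You could spend all six litters and wrongly decide that your hairpin hits something else.

Put ADAT2 in the needle along with resistant ADAT3, both under NeuroD. The untargeted subunit has to be co-expressed for this rescue to work, so a negative result without it can't convict the hairpin. Spread these groups across litters: non-targeting control, knockdown with empty vector, knockdown with each subunit separately, and knockdown with both. Add ADAT2 and the pair without the hairpin. Try ADAT3 at about 0.75 µg/µl and adjust to the lowest fully rescuing dose. Compare every rescue with both knockdown and control, expecting only the pair to approach control.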